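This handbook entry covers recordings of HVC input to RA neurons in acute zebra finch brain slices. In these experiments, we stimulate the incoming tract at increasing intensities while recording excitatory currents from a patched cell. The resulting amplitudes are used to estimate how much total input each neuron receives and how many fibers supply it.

1. Glue each hemisphere's medial face to a roughly 26° ramp, dorsal edge downhill, because straight parasagittal cuts sever inputs that oblique cuts can spare.
2. Judge the plane by maximal evoked current. Two nuclei equally far from the midline can be joined by axons that leave that plane.
3. Compare flat and tilted hemispheres in practice birds, since the angle is only loosely established. Bigger maxima with unchanged single-fiber currents indicate better preservation.
4. Keep the geometry constant afterward, because uneven axon loss can resemble pruning.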